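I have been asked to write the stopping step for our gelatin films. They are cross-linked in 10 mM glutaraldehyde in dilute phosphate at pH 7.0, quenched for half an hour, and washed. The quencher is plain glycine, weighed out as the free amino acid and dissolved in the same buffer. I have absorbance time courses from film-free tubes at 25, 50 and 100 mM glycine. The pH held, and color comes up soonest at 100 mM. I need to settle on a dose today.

Is there any reason to hold back on the excess? There would be with an amine hydrochloride, since every mole carries a mole of chloride, and added salt can slow the reaction with glutaraldehyde. I would then want a salt-matched control. But our glycine is the free amino acid. At pH 7 it has almost no net charge and brings no counterion, so raising the dose adds essentially no salt. My readings also show speed directly. I will specify 100 mM glycine, followed by the usual wash.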